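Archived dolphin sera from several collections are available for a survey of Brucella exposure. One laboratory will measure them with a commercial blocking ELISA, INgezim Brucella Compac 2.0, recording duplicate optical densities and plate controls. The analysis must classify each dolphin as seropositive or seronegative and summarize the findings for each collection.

Simply following the livestock instructions would overstate exposure, mislabeling around one unexposed dolphin in four at 1:5 and several in a hundred at 1:10. Classification will therefore use serum diluted 1:20, with positivity starting at 40% inhibition.

That choice rests on few confirmed infections and remains tentative. Before classifying the archive, staff will titrate known-negative and culture-positive dolphin sera in twofold steps from 1:5 to 1:40, where true positives may begin disappearing. The accepted dilution must leave every negative below the threshold while preserving as many positives as possible.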